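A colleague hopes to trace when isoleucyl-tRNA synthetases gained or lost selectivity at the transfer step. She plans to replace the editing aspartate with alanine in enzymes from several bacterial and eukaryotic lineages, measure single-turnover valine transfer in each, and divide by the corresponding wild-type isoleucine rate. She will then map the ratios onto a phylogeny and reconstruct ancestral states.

This tree could end up tracing sensitivity to the mutation. The replacement slows isoleucine transfer about 3.5-fold in one eukaryote-like bacterial enzyme but is reported to spare it in *E. coli*, a contrast that would masquerade as evolving selectivity. Other lineages need individual checks, which steady-state rates cannot provide.

She should measure single-turnover isoleucine transfer in every mutant, raising enzyme until the rate plateaus and extending sampling where needed. I recommend proceeding with each mutant's own valine-to-isoleucine ratio as the proxy for its lineage.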